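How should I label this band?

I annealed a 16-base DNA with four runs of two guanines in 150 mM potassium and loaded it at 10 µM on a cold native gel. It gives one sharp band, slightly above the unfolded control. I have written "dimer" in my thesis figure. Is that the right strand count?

Such bands arise either when strands associate or when one strand folds into two tetrads with a slow-migrating loop arrangement. Your gel cannot tell which happened.

Take an imino NMR spectrum. Several peaks above 12.0 ppm, with every imino signal vanishing immediately in D2O, indicate a monomer. Peaks mainly below 11.7 ppm, some surviving overnight, indicate multimers. Dilute DNA and potassium tenfold, separately, and monomer peaks will gain share. Since concentrated NMR samples encourage association, also melt and cool slowly near your 10 µM, where hysteresis would suggest multimers. Meanwhile, label the band "unassigned".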